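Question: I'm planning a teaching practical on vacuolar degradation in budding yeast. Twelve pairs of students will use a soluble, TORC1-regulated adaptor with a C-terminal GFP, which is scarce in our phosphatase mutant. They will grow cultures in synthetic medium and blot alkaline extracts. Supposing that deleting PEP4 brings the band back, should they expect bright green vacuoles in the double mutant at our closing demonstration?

Best answer: Your prediction assumes that the knockout changes only the process you chose it for. Often a second activity depends on the same component, and its loss gets blamed on the first. In phospholipase D1, an alanine meant merely to prevent phosphorylation at one site reportedly kills resting activity too, for unknown reasons, so the missing response says little about phosphorylation.

Removing Pep4 stops much of the vacuole's digestion, but may also shift amino acid pools and TORC1 signaling, so that your adaptor is never marked for destruction. That explanation is untested. Still, a protein of this kind can recover almost fully in pep4Δ cells while staying cytoplasmic. The vacuoles may be dark, and the blot would have taught your class an unsupported conclusion.

Run a pilot before writing the handout. Stain vacuoles with CMAC and see where the recovered fluorescence lies. Examine the phosphatase mutant with Pep4 intact for vacuolar GFP and a free GFP band near 27 kDa, using a tagged, endocytosed transporter as a positive control. Check whether rescue changes the adaptor's mobility, and whether phosphatase treatment erases the difference. If the adaptor stays cytoplasmic, teach vacuolar degradation with the transporter.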